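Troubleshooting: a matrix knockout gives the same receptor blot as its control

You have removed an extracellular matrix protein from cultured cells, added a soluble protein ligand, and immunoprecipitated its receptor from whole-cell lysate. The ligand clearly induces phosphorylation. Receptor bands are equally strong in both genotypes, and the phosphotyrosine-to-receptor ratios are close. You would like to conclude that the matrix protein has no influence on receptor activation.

Possible cause: Your lysate contains both surface and internal receptors, but the ligand met only those on the surface. Matrix loss can redistribute receptor without changing its total. If half as many receptors are exposed and each is phosphorylated twice as strongly, the blot looks the same.

What to do: The essential addition is a surface measurement on cells that have received no ligand.

1. Plate three matched sets per genotype, for vehicle, ligand and surface labeling. Leave the third unstimulated, since activation can cause internalization.
2. From the first two, calculate phosphotyrosine over precipitated receptor. Subtract any vehicle signal to obtain R.
3. Treat the third set, intact and cold, with membrane-impermeable biotin. Quench, lyse, save some input, and collect labeled proteins on streptavidin.
4. Blot for receptor, any coreceptor and a surface loading control such as transferrin receptor. S is captured receptor divided by that control. T is receptor in the input.
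5. Verify that the signal disappears without biotin, that cytosolic proteins stay out of the capture, and that genotype does not affect the loading control.
6. Express R, S and T relative to the same experiment's wild type. Compute R × T/S for each replicate, then average. With equal totals, this reduces to R/S.
7. Present R, S and the corrected value together.

Reading the result: Equal surface fractions leave your original comparison standing. A smaller fraction in the knockout means that R understated activation per accessible receptor, and a larger one means that R overstated it.

Cautions: The calculation assumes that phosphorylation scales with the starting surface pool, and it does not suit receptors activated inside cells. Its support is limited to one receptor system in culture, so test whether re-expressing your protein reverses both changes. Altered coreceptor availability may contribute, and the index cannot prove direct regulation. Measure a downstream response separately, as it may follow net phosphorylation.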